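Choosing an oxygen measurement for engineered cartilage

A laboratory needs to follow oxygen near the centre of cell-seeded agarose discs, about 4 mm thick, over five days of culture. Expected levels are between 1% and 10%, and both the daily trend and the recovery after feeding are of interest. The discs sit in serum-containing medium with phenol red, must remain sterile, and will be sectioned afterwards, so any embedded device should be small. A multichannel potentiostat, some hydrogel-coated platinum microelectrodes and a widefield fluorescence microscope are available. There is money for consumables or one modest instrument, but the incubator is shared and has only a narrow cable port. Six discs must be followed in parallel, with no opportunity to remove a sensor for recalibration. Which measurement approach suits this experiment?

I would use fibre-optic oxygen microsensors with a meter that reads luminescence lifetime. They consume no oxygen, are most sensitive in your range and drift little over five days. Your platinum electrodes are liable to foul in serum, and without recalibration you could not separate that drift from the daily trend.

Choose bare fibres about 140 to 230 µm across, from a supplier such as PreSens or PyroScience. Sterilise them by the maker's approved method and cast one into each disc, using a jig to hold the tip 2 mm deep. Anchor each fibre to the dish, since slight movement along the gradient looks like a change in oxygen. Check that the connectors fit the port, and keep the meter outside.

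Calibrate aseptically before casting, at 37 °C in air-saturated and nitrogen-purged saline. Humidified incubator air with 5% carbon dioxide contains about 18.6% oxygen, which matters if you use it as the upper point. Log every 10 minutes, and every minute for two to three hours after feeding. Use a fixed volume of prewarmed, pre-equilibrated medium, because its depth strongly affects central oxygen. Record temperature as well, to identify door openings.

The catch is channel count, since many meters have only one or four. Try borrowing or renting the extra channels. Otherwise, leave all six fibres embedded and swap their connectors outside the incubator, using each sensor's own calibration. A round every 10 minutes after feeding should resolve recovery, which takes tens of minutes to hours. Test reconnection repeatability beforehand in a cell-free disc.

If no meter is affordable, embedded phosphorescent beads with a reference dye could give daily snapshots on your microscope, though with poor depth resolution. The electrodes are best kept for short recovery measurements on spare discs.

At the end, withdraw the fibres before fixation and recheck their calibration. The tracks in your sections will help confirm where each tip sat.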